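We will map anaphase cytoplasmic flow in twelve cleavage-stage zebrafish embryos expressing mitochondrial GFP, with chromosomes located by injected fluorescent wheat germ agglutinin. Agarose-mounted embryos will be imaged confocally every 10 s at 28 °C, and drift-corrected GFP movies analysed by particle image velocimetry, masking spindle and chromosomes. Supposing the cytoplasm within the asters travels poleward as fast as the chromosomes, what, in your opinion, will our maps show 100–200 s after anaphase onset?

Particle image velocimetry finds the displacement that best matches a patch of texture between frames. Here each patch contains many mitochondria, so its vector mainly reports the movement they share. At a rough chromosome speed of 0.1–0.2 µm/s, that is 1–2 µm per frame, which is readily measurable. Drift correction removes movement of the embryo, and masking keeps the spindle and chromosomes from contributing to the vectors.

Mitochondria are also motor cargo, so could their own transport obscure the flow? For that to happen, much of the population in a patch would have to move persistently in one direction relative to the fluid. Mitochondrial runs are generally intermittent, and a minority making fast runs tends to weaken the correlation peak more than shift it. The remainder, whether free or tethered within the moving aster, travel with their surroundings. Transport along astral microtubules is also radial, so any residual bias would add to the poleward velocity on one side of the centrosome and subtract on the other. It could alter local vectors, but is unlikely to hide a translation of the whole region.

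The maps at 100–200 s should therefore show two broad, coherent fields of vectors, one in each aster, pointing away from the former metaphase plate. Each will follow its neighbouring chromosome set, with an average speed close to that of the chromosomes.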